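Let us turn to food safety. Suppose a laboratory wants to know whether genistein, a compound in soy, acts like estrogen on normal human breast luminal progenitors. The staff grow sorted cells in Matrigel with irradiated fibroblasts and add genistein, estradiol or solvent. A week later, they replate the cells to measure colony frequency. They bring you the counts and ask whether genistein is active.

You might compare genistein with solvent and call a small difference reassuring. But consider what the solvent wells contain. Fibroblasts push progenitor frequency up by themselves, so even estradiol, which can roughly double it in their absence, barely stands out. A weaker estrogen could disappear entirely.

Instead, put 50,000 progenitors alone on each 50 µL gel, under phenol red-free conditions. Cells this crowded can persist without help. Establish them for a week with pituitary extract, remove it, and treat for another week, using 10 nM estradiol as your positive control. Pair each treatment with a 500 nM fulvestrant arm to test receptor dependence. Only then bring in feeders, and count colonies per epithelial cell plated.

Are the cells responsive? Examine PGR, GREB1, H19 and ESR1 together at 24 hours, and perhaps after seven treatment days. PGR ordinarily climbs, yet unmoved PGR and TFF1 do not prove failure.

The evidence is modest and inconsistent across laboratories. Before judging genistein, confirm that your solvent wells retain their starting frequency and that estradiol raises it.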